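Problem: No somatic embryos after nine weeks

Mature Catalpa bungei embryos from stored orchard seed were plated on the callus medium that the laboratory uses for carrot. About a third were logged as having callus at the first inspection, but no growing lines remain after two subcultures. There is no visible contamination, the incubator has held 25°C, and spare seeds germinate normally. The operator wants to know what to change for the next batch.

Likely cause: Check whether the medium contains 2,4-D with little or no cytokinin. In this material, such a balance tends to produce brown callus that dies when subcultured, so early counts overstate success.

Remedy: Restart with fresh embryos in darkness on MS supplemented with 1.5 mg/L benzyladenine (BA) and 0.2 mg/L naphthaleneacetic acid (NAA). Look for green callus on around half by day 20. Increasing BA to 2.0 mg/L mainly adds browning.

Retain the compact green tissue, however unlike a good carrot culture it looks. Grow it under 16-hour days on DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Then place whatever turns yellow-green on MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. A small share should become embryogenic in about three weeks, whereas staying on DKW stalls progress.

Verification: Log callus colors separately and follow the lines through to embryos. Evidence beyond one genotype is lacking, and it is unclear whether 2,4-D itself, the cytokinin shortage or both cause the failure.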